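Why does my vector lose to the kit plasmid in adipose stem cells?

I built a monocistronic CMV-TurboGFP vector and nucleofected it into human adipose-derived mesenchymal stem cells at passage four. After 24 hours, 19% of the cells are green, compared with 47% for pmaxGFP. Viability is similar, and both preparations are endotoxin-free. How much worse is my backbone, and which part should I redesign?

You cannot tell yet, because you changed the fluorescent protein too. Even these close relatives are not interchangeable. Substituting nonaggregating TurboGFP for the kit's GFP can lower brightness enough to bury expressing cells in the negative peak. Aggregation might explain the kit's advantage, but that is unproven and the evidence is sparse.

Make one plasmid before redesigning anything: the pmax backbone carrying your exact reporter and translation start context, still monocistronic. Run it alongside your vector and the original control at equal molar doses. Set gates with cells given a nonfluorescent plasmid, and repeat on several days.

For each day, using both percent positive and intensity, divide your vector's value by the new plasmid's. That is your vector effect. Divide the new plasmid's value by pmaxGFP's to get the reporter effect.

If the two TurboGFP plasmids tie below pmaxGFP, your backbone needs no repair. If yours still loses, start with the promoter and intron. Blaming delivery would require an independent measurement, such as plasmid qPCR on isolated nuclei.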